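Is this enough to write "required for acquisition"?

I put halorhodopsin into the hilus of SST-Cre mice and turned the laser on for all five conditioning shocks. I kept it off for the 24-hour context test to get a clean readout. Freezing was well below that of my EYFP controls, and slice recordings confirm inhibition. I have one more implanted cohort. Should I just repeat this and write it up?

Your mice learned with somatostatin cells silenced but were tested with those cells working. Disinhibition probably changed which granule cells joined the memory, and the chamber alone may not reactivate them. You could have a stored memory that emerges only when you silence again.

A day after training your next cohort, run shock-free sessions in both the conditioning chamber and a clearly different one, counterbalancing their order. Give two minutes without light, three with it, and two without, keeping the original fibers, wavelength, and power. Do your usual recall test afterward.

Subtract first-period percent freezing from illuminated percent freezing, and compare with identically treated EYFP mice. Include halorhodopsin mice shocked without light to exclude a direct effect on behavior.

If freezing rises and falls with the light in either chamber, and only after pairing, a fear association formed. If recall stays poor throughout, impaired acquisition or consolidation is plausible but unproven.

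Labs have had mixed outcomes, and some manipulations restore freezing only in the training context, so check both chambers yourself.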